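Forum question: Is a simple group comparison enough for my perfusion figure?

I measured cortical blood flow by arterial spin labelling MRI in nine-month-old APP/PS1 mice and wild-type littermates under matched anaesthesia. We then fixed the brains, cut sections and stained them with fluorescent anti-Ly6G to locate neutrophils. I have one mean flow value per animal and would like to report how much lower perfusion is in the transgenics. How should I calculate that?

Best answer: Compare the groups directly, calculating the fractional deficit as 1 − (mean transgenic flow)/(mean wild-type flow). Treat each mouse as one observation. For a confidence interval, resample mice within each genotype and recalculate the deficit each time. Plot the individual values alongside it.

Anti-Ly6G becomes a concern when it is circulating while flow is measured. Even a labelling dose of about 0.1 mg/kg can improve perfusion in amyloid mice, probably by loosening neutrophils lodged in capillaries. Wild-types have few such blockages, so dosing everyone equally can still hide part of the deficit. Support for that effect is limited and findings differ between labs, so if you move to live labelling, check flow before and after injection in both genotypes, with vehicle controls.

Your antibody first met the tissue after fixation, when the scans were already finished. It cannot have changed those flow values. You need no correction or additional cohort, and you can report the result as the model's perfusion deficit under your imaging conditions.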